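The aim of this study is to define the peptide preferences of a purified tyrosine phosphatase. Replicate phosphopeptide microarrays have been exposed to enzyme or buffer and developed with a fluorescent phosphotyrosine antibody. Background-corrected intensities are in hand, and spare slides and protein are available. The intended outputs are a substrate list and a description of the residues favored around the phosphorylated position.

For well-stained spots, the screening measure will be 1 − (treated signal / buffer signal). It cannot establish dephosphorylation by this enzyme, since retained protein or a contaminant can also lower staining reproducibly. Assignment will therefore rest on three further lines of evidence.

Dependence on catalysis will be assessed with an equally concentrated inactive mutant and, separately, with active enzyme plus 100 µM orthovanadate or 600 µM soluble phosphopeptide. Both additives should preserve signal, although either may do so by preventing binding. Mutant hits may outnumber active-enzyme hits and will be investigated individually, because they can include trapped substrates.

Masking will be assessed by staining for the enzyme and by stripping treated and buffer slides before phosphotyrosine detection. Stripping will use 6 M and then 3 M urea, for 20 minutes each, followed by water. Restored staining will count as masking.

Product formation will be decisive. Soluble top hits, a random non-hit and a known substrate will be incubated with enzyme, quenched at several times with 1% trifluoroacetic acid and analyzed by HPLC. Unconfirmed hits will remain candidates, and residue preferences derived from them will be labeled provisional.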